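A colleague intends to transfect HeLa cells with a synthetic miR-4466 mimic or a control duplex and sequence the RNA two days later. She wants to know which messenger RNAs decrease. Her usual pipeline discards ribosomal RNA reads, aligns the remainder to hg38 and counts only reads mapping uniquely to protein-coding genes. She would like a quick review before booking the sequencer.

The pipeline suits the question. I would object to the filter and reference if she were tracing where cellular miR-4466 comes from. Both it and miR-1275 match transcribed ribosomal DNA as well as their chromosome 6 genes, and these settings can conceal that candidate. It is only a candidate, since transcription need not yield mature RNA, and MCF-7 cells lose their miR-1275 RT-qPCR signal on deletion of the annotated gene. Because laboratories disagree, a knockout project would call for a complete assembly search and a direct measurement of mature RNA in the edited cells.

Here, however, she is counting uniquely mapping mRNAs after adding a synthetic molecule. Those transcripts do not come from ribosomal DNA, so discarding ribosomal reads removes nothing she needs.

She should prepare at least three independent transfections per condition, confirm delivery and balance the conditions across library batches. She can then analyse the gene counts with her usual differential expression model and false discovery correction. I recommend booking the run and keeping the filter on.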